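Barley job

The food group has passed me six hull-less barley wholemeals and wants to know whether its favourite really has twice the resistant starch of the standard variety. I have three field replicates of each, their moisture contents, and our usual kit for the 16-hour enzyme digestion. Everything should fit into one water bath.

Sharing a bath will not secure that ratio. In wheat wholemeal, swapping only the pancreatic α-amylase lot can double the reading while purified starch and kit controls stay put. Some flours move more than others, so ratios move too. I do not know whether barley behaves similarly, which means I should check.

I will assay the full set with each of two recorded lots, keeping everything else identical, and calculate favourite divided by standard within each. I will write "twice" only if both support it. Otherwise, I will report each lot's ratio.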